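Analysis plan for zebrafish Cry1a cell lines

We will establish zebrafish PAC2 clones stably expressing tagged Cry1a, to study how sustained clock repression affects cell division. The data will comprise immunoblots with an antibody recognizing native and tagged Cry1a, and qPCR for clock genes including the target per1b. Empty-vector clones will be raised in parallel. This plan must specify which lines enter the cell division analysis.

Eligibility will not initially require elevated Cry1a. Human cells expressing tagged CRY1 can repress target genes while holding less total CRY1 than their parent, so that requirement could exclude functional lines. This has not been established for fish cells, and we will test it before excluding any.

Several independent transgene-positive and empty-vector clones will be sampled under matching culture format, lighting and harvest time. Independent clones help separate transgene effects from pre-existing differences. From equally loaded blots, we will report tagged, native and summed Cry1a relative to actin. We will then plot per1b mRNA, relative to the empty-vector mean, against summed protein.

If repression appears only with extra protein, abundance will guide selection. If controls vary as much as transgenic clones, we will try pools or inducible expression. If repression is reproducible without extra protein, abundance will be dropped as a criterion. In that event, our first approach will be to advance all clones with a detectable tagged band and enter those that repress per1b most consistently.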